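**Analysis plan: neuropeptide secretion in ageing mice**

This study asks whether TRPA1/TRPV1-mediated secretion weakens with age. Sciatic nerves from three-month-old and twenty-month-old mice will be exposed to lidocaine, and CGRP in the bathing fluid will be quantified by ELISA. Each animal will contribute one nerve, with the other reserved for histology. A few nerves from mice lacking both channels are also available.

**Stimulus.** All nerves will receive 10 mM lidocaine once. The concentration will not be raised if signals are small. At 30 mM, channel-intact nerves secrete less, and channel-deficient nerves secrete more through a mechanism that draws partly on intracellular calcium. Similar values in young and old mice would then be uninterpretable.

**Sampling.** Nerves will be held at 32°C in carbogen-gassed synthetic interstitial fluid (1.5 mM calcium, pH 7.4). A 30-minute wash will precede four five-minute incubations, with lidocaine present only in the third.

**Outcome.** Evoked release will be calculated as fraction 3 minus fraction 2. Age groups will be compared with a two-sided Mann–Whitney test.

**Validity.** Double-knockout nerves should show no evoked release. If they respond, concentration and pH will be rechecked before any result is attributed to the channels.

**Interpretation.** Absence of either channel eliminates more than nine tenths of this response, so near-total loss will not distinguish one impaired channel from two. A smaller decrease would be consistent with partial impairment. Evidence for the chosen concentration is limited to five-minute exposures and does not establish an optimum.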